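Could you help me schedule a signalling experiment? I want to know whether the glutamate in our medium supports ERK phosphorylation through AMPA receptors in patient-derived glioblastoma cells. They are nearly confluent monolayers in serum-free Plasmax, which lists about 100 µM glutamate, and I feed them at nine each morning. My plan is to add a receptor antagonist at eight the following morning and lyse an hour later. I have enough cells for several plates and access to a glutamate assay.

Established cultures of this kind can clear their medium's glutamate within about 3 hours of feeding, because they take it up much as astrocytes do. Your antagonist could arrive after some 20 hours near zero, so a negative blot would say little about the glutamate you supplied.

Reports vary between labs, so establish the timing on a spare plate. Keep your normal density and volume, include cell-free wells, and assay medium at 0, 0.5, 1, 2, 3, 6 and 24 hours. Fit the early straight decline, corrected for cell-free changes, and divide the starting concentration by the hourly fall to estimate when glutamate runs out. A next-morning sample alone cannot date that moment.

Until then, assume 100 µM at nine, very roughly 30 to 60 µM at ten, and almost none from noon onward.

Give antagonist or vehicle with the feed and lyse within the first hour, saving the medium to confirm exposure. Because feeding itself can activate ERK, run both treatments in glutamate-free medium too.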